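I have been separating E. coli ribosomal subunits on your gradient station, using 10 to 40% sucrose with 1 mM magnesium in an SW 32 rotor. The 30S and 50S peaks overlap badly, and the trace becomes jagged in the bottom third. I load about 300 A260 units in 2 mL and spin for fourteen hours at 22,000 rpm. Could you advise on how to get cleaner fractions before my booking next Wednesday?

Your load is the likeliest cause of the overlap. Try 50 to 100 A260 units in 0.5 to 1 mL per tube, spreading the preparation across all six buckets.

1. Spin further. Your current run is on the short side for subunits, so try 25,000 rpm for 16 hours at 4°C, keeping the same gradient.
2. Dissociate fully beforehand. Dialyse into gradient buffer with 1 mM magnesium and about 100 mM ammonium chloride, since magnesium carried over from storage can preserve 70S. This also removes sucrose or glycerol that makes the sample sink.
3. Clarify for 10 minutes at about 20,000 g just before loading, then layer gently and use slow acceleration and braking.
4. Check the jagged region separately. Bubbles or dense sucrose mixing in the flow cell are my first suspects, followed by aggregates. Degas the solutions, flush the cell with warm water, check the fittings and collect more slowly.

Before Wednesday, fractionate a blank gradient if you can. If that is jagged too, the problem lies in the gradient or fractionator, while a smooth blank points to your sample.

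On the day, run one tube at half the load for comparison. Pool the light side of the 30S peak and the heavy side of the 50S, and check for 16S and 23S rRNA on a gel. If the 50S remains contaminated, concentrate it and run a second gradient.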